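A hasty look at yeast that store fat only as steryl esters would suggest that seipin hardly matters for building lipid droplets. At 30°C they make too few for its loss to show much. At 37°C droplets multiply and the defect becomes plain, probably partly because ester content rises.

Similarly, a fatty acid synthesis inhibitor can fail against Cryptococcus in replicate after replicate in air, yet work at the carbon dioxide concentration of tissue, possibly because the membrane changes. In neither case would repetition supply the missing condition.

**Exercise**

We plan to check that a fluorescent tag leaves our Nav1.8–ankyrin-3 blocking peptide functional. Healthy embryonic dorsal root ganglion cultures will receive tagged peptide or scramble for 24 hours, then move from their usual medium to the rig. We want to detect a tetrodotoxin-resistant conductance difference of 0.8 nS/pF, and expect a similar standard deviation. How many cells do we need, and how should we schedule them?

**Solution**

A power calculation assumes that the effect exists under the conditions tested, and these conditions make no demands on the cells. Rest is the equivalent of 30°C or room air. However many neurons we record, we are likely to find no reduction and blame the tag.

Losing ankyrin-3 binding lowers Nav1.8 conductance in sensitized or injured neurons, but not resting ones, probably because the anchor preserves channels added during stimulation. The schedule must therefore put 30 minutes in 250 µM 8-Br-cAMP at 37°C between pretreatment and recording.

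Now the calculation applies. For one comparison at 80% power, 16 × (SD/difference)² gives about 16 stimulated cells per group. Add smaller unstimulated groups to verify sensitization and state dependence. Alternate peptide and scramble on each day, and keep recording windows brief and equal, since the stimulation may wear off. Start each coverslip's incubation separately, so that it ends just as the rig becomes free.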